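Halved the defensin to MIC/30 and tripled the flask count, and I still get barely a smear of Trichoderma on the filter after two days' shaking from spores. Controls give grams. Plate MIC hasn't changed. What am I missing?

Most likely MIC/30 is still far too much for your flasks. Added to spores in shaken culture, some antifungal proteins suppress most growth even below a hundredth of their static microplate MIC. Why is unclear, so measure the shift for your defensin. If your MIC came from agar, binding to the gel may widen the gap, as may extra salt in the plate medium. More flasks won't help if growth is blocked in each.

Look at the culture under a microscope. Ungerminated spores or stunted germlings indicate inhibition, while plenty of fine growth in the filtrate means you're losing material and should centrifuge instead.

If the acute response is what you need, grow the fungus untreated for 16 to 24 hours, then add defensin and harvest one to four hours later, alongside matched controls. You may need a higher dose for established mycelium, and gene expression can differ sharply from continuous exposure.

If exposure must start from spores, titrate with your final flasks, volume, shaking, medium, spore density and harvest time. Run twofold dilutions from MIC/30 down to about MIC/1,000, lower if needed. Aim for 70 to 80% of control dry weight, though the window may be narrow, and set the flask count from the treated yield. Keep a set for another day or two, since growth may simply be delayed.

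Include a flask with an equal volume of the stock's buffer, ideally from a mock purification, and recheck the dilution arithmetic. If that flask also fails, suspect carryover such as azide or acid, and desalt the protein.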